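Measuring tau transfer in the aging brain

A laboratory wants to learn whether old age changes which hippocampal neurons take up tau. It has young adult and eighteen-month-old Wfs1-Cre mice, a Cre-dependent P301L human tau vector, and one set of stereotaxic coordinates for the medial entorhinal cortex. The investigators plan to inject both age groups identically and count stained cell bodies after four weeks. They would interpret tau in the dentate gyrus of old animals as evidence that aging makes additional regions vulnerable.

In Wfs1-Cre mice, the subfield that receives tau depends on how deep the entorhinal injection lies. At AP −4.85 and ML +3.45 mm, an injection at DV −3.3 labels CA1 and the subiculum while largely sparing the dentate. At DV −3.7, the dentate is labeled and CA1 is weaker. Since identical coordinates can reach different tissue at different ages, a 0.4 mm displacement could be mistaken for an effect of aging.

These patterns describe the fourth week after 700 nl of AAV2/6-Flex-P301L tau at about 3 × 10^11 genome copies per ml. They rest on little evidence and define neither a fixed ratio nor a sharp border. The work therefore begins with calibration at each age. Inject a Cre-dependent reporter at both depths, stain for Wfs1 and reelin, and follow the axons to CA1 stratum lacunosum or the dentate molecular layer. For each age, adopt the depth that selectively labels the CA1 projection.

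Placement must then be verified in every experimental brain. An observer unaware of the hippocampal result records the injection's center and ventral extent and assigns it to a dorsal or ventral class. Ages are compared only within a class. No later precision in counting can make up for mixing the two.

Measurement uses serial sagittal sections spanning about 0.9 to 3.2 mm lateral. Density is the number of somata with at least twice the tau signal of negative neurons in the same image, divided by subfield area. Each animal's score is CA1 density minus dentate density. Dorsal placement predicts a positive score, and ventral placement less firmly predicts a negative one.

Two controls establish transfer. Tau should remain largely entorhinal at one week, and in situ hybridization should reveal little transgene RNA in CA1, whose neurons also express Wfs1. The dentate lacks Wfs1, so somatic tau there supports transfer, but it points to aging only when placements match.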